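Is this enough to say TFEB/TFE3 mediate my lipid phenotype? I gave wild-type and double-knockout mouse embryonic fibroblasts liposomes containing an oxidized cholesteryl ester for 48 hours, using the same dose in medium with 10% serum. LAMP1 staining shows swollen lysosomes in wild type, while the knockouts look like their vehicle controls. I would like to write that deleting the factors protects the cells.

Not yet, because your knockouts may never have received the lipid. Even when fed, these cells can accumulate less dextran and gain no detectable cholesterol from liposomes. The evidence is limited and other labs' results are mixed, so check your pair.

Run a dose and time series, including early harvests and higher knockout doses. Wash, assay total cholesterol per milligram of protein, and subtract each line's matched vehicle value. That is your load. Confirm lysosomal arrival with labeled cargo, and add a short pulse of pH-insensitive fluorescent dextran. Albumin uptake and scavenger receptor levels are unreliable substitutes.

Then give each line whatever dose produces the same load, ideally at several levels, for the same duration. Watch for vehicle toxicity and keep your original equal-dose arm. Remeasure load and fit lysosome area = genotype + load + genotype × load within the overlap.

A common curve suggests failed delivery, separate curves support a later role, and no overlap leaves it unresolved. Also look for nuclear translocation and target gene induction in wild type, since their absence would weaken your claim.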